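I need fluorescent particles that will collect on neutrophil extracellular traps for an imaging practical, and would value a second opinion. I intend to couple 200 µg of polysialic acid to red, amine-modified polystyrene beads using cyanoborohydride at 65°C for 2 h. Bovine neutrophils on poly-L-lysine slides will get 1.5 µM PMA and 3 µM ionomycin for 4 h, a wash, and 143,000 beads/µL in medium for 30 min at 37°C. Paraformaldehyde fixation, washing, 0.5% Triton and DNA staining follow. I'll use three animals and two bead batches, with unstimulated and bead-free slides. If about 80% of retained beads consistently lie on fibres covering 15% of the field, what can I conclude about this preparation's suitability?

Your numbers would represent a strong preference. Randomly scattered beads would put about 15% on the fibres, so 80% is a little over five times chance, and the bead density on fibres would be about 23 times that elsewhere.

The first thing I'd consider is whether the beads would stick without polysialic acid. They might well do so, because leftover amines can bind DNA, polystyrene adsorbs proteins, and traps catch particles of many kinds. That could account for much of the accumulation, and neither your unstimulated nor your bead-free slides would separate it from binding of polysialic acid to histones. However, you need particles that collect on traps, and any of those mechanisms delivers that. It would only change the answer if the practical were meant to demonstrate targeting by the coating.

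I'd also consider whether the slide or processing creates the pattern. Poly-L-lysine can hold negatively charged beads, and fixing before washing can secure loosely associated ones. But strong sticking to the slide would scatter beads across the field, and your result shows that this background is modest. Fixation may improve retention on fibres, which is harmless for a practical using fixed slides. The bead-free slides cover red autofluorescence, while the unstimulated ones show whether the DNA fibres depend on stimulation.

With that result across three animals and two batches, you can conclude that the preparation is suitable: the retained beads reproducibly concentrate on the traps and remain visible through your staining procedure. I'd use it as planned and describe it to students as coated beads accumulating on traps, without saying that polysialic acid causes the binding. Beads taken through the coupling without the sugar would make a nice extension, but you don't need them for your purpose.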